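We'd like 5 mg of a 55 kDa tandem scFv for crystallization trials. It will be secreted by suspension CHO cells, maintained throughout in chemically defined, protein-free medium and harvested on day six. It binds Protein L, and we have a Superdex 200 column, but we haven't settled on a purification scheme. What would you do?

You would be picking your product by size, which overstates purity whenever something equally large survives capture. That happens with bovine plasma: Protein L can bring through IgG, albumin–product complexes and roughly 50 kDa kappa chains that hide in the monomer peak. There, an Fc-free product is passed through Protein G to subtract the IgG.

Those contaminants all need a source of plasma or serum, and your medium has neither, so Protein G would have no bovine IgG to remove.

Use the ordinary two columns. Load clarified supernatant on Protein L, wash, elute with acid and neutralize promptly. Separate monomer from dimer and aggregates on Superdex 200, run your usual gel, and pool the monomer.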